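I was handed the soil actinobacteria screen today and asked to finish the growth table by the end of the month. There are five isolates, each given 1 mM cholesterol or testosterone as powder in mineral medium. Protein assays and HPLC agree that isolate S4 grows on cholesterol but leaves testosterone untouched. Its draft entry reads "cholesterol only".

I am tempted to agree, since testosterone dissolves better than cholesterol. But solubility does not predict carrier needs, and growth on one steroid cannot tell me that another was adequately delivered.

So I will run S4 on testosterone plain, with 1% methyl-β-cyclodextrin and with 0.1% tyloxapol, after checking that it tolerates both. I need both because either could fail where the other works. Each condition gets steroid-free and uninoculated controls, and every other negative pair gets the same treatment. Repeatable net growth with removal in any condition will change the entry.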